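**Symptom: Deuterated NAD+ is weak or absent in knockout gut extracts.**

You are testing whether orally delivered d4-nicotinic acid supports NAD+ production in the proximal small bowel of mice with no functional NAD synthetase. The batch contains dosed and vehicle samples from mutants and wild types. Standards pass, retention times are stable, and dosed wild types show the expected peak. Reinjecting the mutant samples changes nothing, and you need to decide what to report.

**Possible cause:** Synthesis may be continuing without the deuterium. BST1 converts labeled nicotinic acid riboside (NAR) into unlabeled nicotinamide riboside (NR) using the animal's nicotinamide, and NR enters NAD+ without the missing enzyme.

**Action:** Before reporting no response, quantify M+0 through M+4 per milligram of tissue, corrected for natural abundance. Compare dosed mutants with vehicle mutants, putting confidence intervals on the differences in M+0 and total NAD+. If both rise equally, report an unlabeled expansion. Suggest base exchange only if labeled NAR and unlabeled NR also increase, because decreased consumption can likewise enlarge the pool.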